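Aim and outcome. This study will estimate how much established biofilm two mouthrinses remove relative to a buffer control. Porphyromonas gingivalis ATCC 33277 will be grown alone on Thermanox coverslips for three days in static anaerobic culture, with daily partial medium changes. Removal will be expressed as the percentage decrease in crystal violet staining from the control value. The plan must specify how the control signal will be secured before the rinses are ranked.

Percentage removal requires a well-stained control, so coverslips will be seeded at a final A600 of 0.01, a workable density though not an established optimum. We will not boost the signal by simply adding cells, because heavier seeding can reduce or prevent biofilm in this model.

Should any more densely seeded batch stain poorly, its density will be compared with 0.01 on identically handled replicates from one culture, subtracting a medium-only coverslip. If the denser group stains clearly less, our first corrective step will be to repeat that batch at 0.01.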